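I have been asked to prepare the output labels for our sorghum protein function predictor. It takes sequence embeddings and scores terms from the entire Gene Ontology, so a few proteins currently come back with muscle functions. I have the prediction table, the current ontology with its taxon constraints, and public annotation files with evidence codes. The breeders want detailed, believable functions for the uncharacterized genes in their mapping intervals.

Terms that curators use for plants can lie beneath a term barred from plants, or regulate one. If I delete everything attached to the barred terms, the model will lose correct answers. Nobody has measured how common this is, so I will count the conflicts in our release.

I should therefore grow the label set from evidence. I will pull experimentally supported terms for all green plants, expecting something like a quarter of GO in the finished set. Sorghum alone would miss ordinary functions. Then I will add plant-restricted terms, annotated or not, and all ancestors, with a record of what pulled each one in.

The conflicts need my own reading, one at a time. Is this a real plant process? Then it stays, whatever its parent. Is it an effect on another organism? The breeders care about pests, so that stays too. Does it look like a prediction filed under a manual code? Then I reject it and regenerate the ancestors.

Some animal ancestors will still get in. I can try using only "is a" and "part of" links and hiding the leftovers from reports, though both ideas are untested.

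The muscle predictions may still hold information. For any term outside my set, I will take the most specific allowed ancestor along every route upward. Sarcomerogenesis gives actomyosin structure organization, among others, which says much more than a slim category would. I will retain the source term and mark its replacements as hypotheses.

Afterward I owe a reason for every experimental annotation lost and a source for every animal term left. I will also browse the excluded terms for unannotated plant functions to add, remembering that the model cannot learn a label without examples. Better accuracy is unproven, so I will measure it on held-out experimental annotations.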